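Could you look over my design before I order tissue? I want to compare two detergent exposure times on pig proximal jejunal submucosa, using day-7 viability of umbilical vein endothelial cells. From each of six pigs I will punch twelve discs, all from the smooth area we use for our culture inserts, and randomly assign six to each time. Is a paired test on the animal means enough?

Yes. Pairing misleads in this tissue when one treatment lands on smooth submucosa and the other on the neighboring wrinkled region, where endothelial survival can be much lower. That can happen when each treatment gets one lengthwise half. Your discs all come from the smooth area and are assigned at random, so region cannot favor either exposure time.

Average the six discs per treatment in each pig, and report the mean of the six paired differences with its confidence interval. Go ahead with your paired test, and state the conclusion for smooth tissue.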